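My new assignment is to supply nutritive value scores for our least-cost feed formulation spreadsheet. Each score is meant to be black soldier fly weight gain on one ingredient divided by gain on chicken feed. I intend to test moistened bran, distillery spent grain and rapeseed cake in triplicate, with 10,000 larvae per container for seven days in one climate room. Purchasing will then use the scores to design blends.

The spreadsheet will assume each score belongs to the ingredient's nutrients. But these feeds heat on different schedules, and cores more than 20 °C apart mid-run can finish level. A blend might not reproduce those conditions. I need daily substrate temperatures for every container, graphed against larval weight. I cannot simply add back growth lost to heat, since such a loss is not established. Wherever ingredients' curves differ beyond replicate scatter, I will label the gain as the joint result of feed and rearing conditions, and keep it out of the nutritive value column.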